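A ring of tissue in the upper brain is much larger in male fruit flies than in females. It and other enlarged regions don't follow the traditional anatomical boundaries, so measuring the standard compartments mixes them with similar-sized tissue and overlooks the best evidence of sex.

Under alternating current applied to the cerebellum, thalamic neurons often fire at two opposite points in each cycle. A score that averages spike timing around the cycle lets these peaks cancel, and a tightly driven cell looks unresponsive.

Both summaries lose a signal by merging unlike parts.

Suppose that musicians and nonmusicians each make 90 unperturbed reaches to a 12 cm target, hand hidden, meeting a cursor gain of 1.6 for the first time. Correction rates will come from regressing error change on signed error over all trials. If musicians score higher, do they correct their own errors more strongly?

This slope also merges unlike parts, so it may describe neither.

| | Merged | Obscured |
|---|---|---|
| Fly | Enlarged and unchanged tissue | Sex difference |
| Neuron | Opposite firing phases | Locking |
| Reaching | Learning and settled trials | Ongoing correction |

Nothing cancels in the reaches. Instead, large early errors share a sign, dominate the fit and lower the rate. Musicians could score higher merely by guessing the gain better, so the conclusion doesn't follow.

Estimate correction from steady-state trials, found separately for each person. Begin with the final ten, compute their robust mean error, and extend backward trial by trial. Keep the window giving the narrowest 95% confidence interval, provided that its errors lie flat near zero. There, robustly regress error change on error, with an intercept, and compare the negated slopes.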